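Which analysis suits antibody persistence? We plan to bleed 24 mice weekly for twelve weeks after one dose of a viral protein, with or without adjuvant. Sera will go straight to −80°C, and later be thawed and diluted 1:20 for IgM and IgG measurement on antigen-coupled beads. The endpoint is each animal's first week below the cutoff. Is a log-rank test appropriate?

Best answer: It can be, but your endpoint turns a fading signal in a complex fluid into a yes or no. Other constituents of such fluids can hold a signal down, so it crosses the threshold while the target is still plentiful enough to matter. In plasma mass spectrometry, for instance, removing most sodium can strengthen the signals of some polar amino acids, probably by relieving suppressed ionisation.

Your sera will retain active complement, which can reduce bead readings two- to tenfold. Peak samples would still look positive, but responses would seem to end early, and no statistical test can retrieve the missing weeks.

Experience varies between labs, so establish whether it affects your antigen. Divide some late, peak and negative sera, give one portion 30 minutes at 56°C, and run both in twofold steps from 1:20 to 1:160. Suspect interference if heating lifts the immune sera proportionally more than the negatives. Don't settle for extra dilution, which can bring back abundant IgG yet miss dwindling IgM. If heating improves discrimination, apply it to every week and test at 1:20. Score each isotype against its own cutoff, the mean plus three standard deviations of about 25 heated negatives, and analyse those times.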